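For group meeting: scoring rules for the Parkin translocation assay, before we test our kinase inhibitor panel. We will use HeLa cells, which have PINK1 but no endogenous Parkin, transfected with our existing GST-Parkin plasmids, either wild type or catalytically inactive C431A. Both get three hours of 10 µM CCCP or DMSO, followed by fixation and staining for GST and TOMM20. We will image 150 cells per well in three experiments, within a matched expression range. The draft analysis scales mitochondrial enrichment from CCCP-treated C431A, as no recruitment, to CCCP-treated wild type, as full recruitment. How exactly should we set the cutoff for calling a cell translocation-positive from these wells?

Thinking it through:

Is C431A really a zero for recruitment? I would normally expect it to be close. PINK1 phosphorylates ubiquitin on damaged mitochondria, and Parkin binds that phosphoubiquitin. Active Parkin then adds more ubiquitin, which creates more binding sites. C431A cannot drive this loop, and HeLa cells have no endogenous Parkin to help it.

But does the mutant still bind? Yes, its phosphoubiquitin site is intact. PINK1 can also phosphorylate ubiquitin that is already on the outer membrane. So I need to ask whether anything here strengthens that initial binding.

What does the tag do? GST forms dimers. Each complex would therefore carry two phosphoubiquitin binding sites and could hold on much longer than a monomer. A bulky tag at the amino terminus can also loosen Parkin's autoinhibition. I think there is a real risk that GST-C431A accumulates visibly after three hours of CCCP. I am inferring this and cannot say how large the effect would be.

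Would matched expression solve it? No. That limits differences from overexpression, but the protein still dimerizes. Would more cells help? They would only measure the wrong baseline more precisely. If the mutant is recruited, the draft scale shrinks and calls real translocation negative. The DMSO wells avoid this because healthy mitochondria accumulate little PINK1.

So I would set the cutoff from DMSO and drop CCCP-treated C431A as the zero. For each cell, divide background-subtracted GST intensity inside the TOMM20 mask by that in the remaining cytoplasm. In each experiment, take the 99th percentile of expression-matched DMSO cells for each construct, pooling replicate wells. Call a cell positive above that value. Keep CCCP-treated wild type as the positive reference, and score CCCP-treated C431A as a test condition whose recruitment still has to be measured.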